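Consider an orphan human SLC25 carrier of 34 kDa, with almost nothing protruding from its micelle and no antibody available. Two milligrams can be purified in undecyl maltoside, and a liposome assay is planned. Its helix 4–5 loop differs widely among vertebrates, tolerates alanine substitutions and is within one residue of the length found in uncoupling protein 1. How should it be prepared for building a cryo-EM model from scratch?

A particle this featureless must take its orientation from a passenger. A passenger reports that orientation accurately only when it cannot shift, so firmness of attachment matters as well as bulk. The familiar choice, BRIL with its Fab, hangs on junctions that can bend. Probably for this reason, it can leave a carrier too indistinct to trace.

Look first for a relative's epitope, which can deliver side-chain resolution. Uncoupling protein 1 offers a nanobody directed mainly at the helix 4–5 loop. Superpose that complex on a model of the orphan, and substitute the roughly 20-residue segment at points where the backbones match, retaining register and inserting no linkers. Change neighbouring residues that cradle the loop or meet the nanobody.

Next, copy TC-Nb4's Fab-contacting framework residues into the nanobody, sparing its antigen contacts, so that it accepts the universal Fab, NabFab. Mix chimera, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody, and confirm coelution. Because transfer across the family remains untested, compare the chimera's activity with wild type and inspect its helices in a pilot map.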